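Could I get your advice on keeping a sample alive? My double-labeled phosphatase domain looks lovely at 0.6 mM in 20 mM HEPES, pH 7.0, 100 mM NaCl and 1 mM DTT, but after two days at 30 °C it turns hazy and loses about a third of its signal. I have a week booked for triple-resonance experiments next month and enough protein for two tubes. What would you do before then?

I'd switch to TCEP, drop to 25 °C and dilute to about 0.4 mM, then test that combination on unlabeled protein before committing either tube. My best bet is slow thermal aggregation, possibly helped by oxidation, since 1 mM DTT can run out within days at 30 °C.

These are the causes I'd consider, in order:

- Marginal stability or self-association should improve with cooling and dilution. Try 200 mM NaCl or 50 mM each of arginine and glutamate, though extra salt costs cryoprobe sensitivity. If the pI is near 7, move the pH about a unit away.
- Oxidation is especially plausible with a catalytic cysteine. Use 2 mM neutralized TCEP in degassed buffer, and seal the tube under argon.
- An empty active site can leave the domain floppy. If a bound state suits your project, try 5 to 10 mM phosphate for a cysteine-based enzyme. For a metalloenzyme, supply a suitable diamagnetic metal and avoid EDTA.
- Proteolysis or microbial growth calls for another size-exclusion step, protease inhibitors, sterile filtration and 0.02% azide.

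The quickest diagnosis is to spin down the hazy sample and run pellet and supernatant on reducing and nonreducing gels. Oligomers that vanish on reduction indicate disulfides, smaller bands indicate proteolysis, and intact monomer in both pellet lanes suggests ordinary aggregation.

This week, set up about a dozen 30 µL trials at NMR concentration, split between 25 and 30 °C, with your current buffer as a control. Spin and measure soluble protein on days two and seven, looking for less than 10% loss. Also check that a small aliquot survives freezing and thawing.

During the booking, run the insensitive HNCACB first, use 25 to 30% nonuniform sampling, and record a short HSQC between experiments. Keep the second sample frozen if it tolerates that, and swap when the signal falls by about a quarter. Even without a better buffer, two tubes lasting two days each should cover the essential backbone experiments.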